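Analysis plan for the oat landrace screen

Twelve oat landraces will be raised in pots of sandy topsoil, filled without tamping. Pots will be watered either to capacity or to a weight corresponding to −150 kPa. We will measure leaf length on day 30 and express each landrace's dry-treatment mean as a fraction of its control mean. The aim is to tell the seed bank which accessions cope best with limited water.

These ratios may mainly rank tolerance of hard soil, because moderate drying can triple the resistance of untamped sandy soil, and impeded roots restrict shoots even with plentiful water. We will therefore probe both treatments with a 2 mm, 30° cone penetrometer. If dry pots approach 0.75 MPa, we will retest the landraces in wet sand columns, unloaded or weighted to that resistance, and compare ratios and rankings. Agreement will support impedance, which needs checking because the evidence comes from young wheat. Until then, we will report only sensitivity to soil drying.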